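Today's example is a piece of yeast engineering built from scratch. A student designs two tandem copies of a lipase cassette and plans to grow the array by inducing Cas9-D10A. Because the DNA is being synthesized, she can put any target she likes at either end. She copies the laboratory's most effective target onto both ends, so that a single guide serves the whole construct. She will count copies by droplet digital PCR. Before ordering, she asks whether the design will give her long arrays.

It may give her no expansion at all. When both ends are nicked strongly, the result can fall short of what the separate nicks promise. Perhaps breaking both ends together prevents useful repair, but nobody has proved that.

She should keep her excellent target at one end, put a different, weaker target at the other, and express two guides. A partner with a third to half of the solo activity is a sensible opening bet. She should try a feeble one too, since a guide that achieves almost nothing alone can greatly boost a strong one. An origin inside the repeat also helps.

Now, where do we judge strength? We judge it in the finished cassette, because position can change it. She induces each guide alone, each pair and a no-guide control, in triplicate for about three days. From the droplet counts she calculates (final copies − initial copies) / generations and keeps the fastest pair. The evidence is too sparse to supply an ideal ratio, which is why she compares partners.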